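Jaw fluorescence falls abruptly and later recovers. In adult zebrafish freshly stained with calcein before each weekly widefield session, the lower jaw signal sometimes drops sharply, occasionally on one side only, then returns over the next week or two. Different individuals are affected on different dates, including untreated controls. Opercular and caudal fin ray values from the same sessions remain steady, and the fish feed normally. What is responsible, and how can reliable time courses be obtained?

The likeliest cause is shedding of breeding tubercles, the keratinized skin spikes on each side of the lower jaw. Their dead caps take up calcein. A patch can shed within a day, often after spawning, and stains again after one to two weeks.

Map them in reflected light each session, in both sexes. Exclude every area they ever occupy, plus their glow, from bone and background regions, or mask the skin in confocal stacks. Background subtraction cannot correct this. Their share of the signal is uncertain, so check that masking removes the dips.

If dips remain, consider these causes:

1. Head roll or mouth opening can hide or defocus one side. Use an agarose cradle, consistent anesthetic depth and a ventral view matched to the baseline image.
2. Your region may include pharyngeal teeth, which are shed and replaced. Outline only the toothless dentary.
3. Netting or fighting injuries can temporarily obscure bone. Check for swelling in brightfield and transfer fish in a cup.

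When a drop appears, remount and reimage immediately. Recovery confirms positioning. Routinely average three mountings, recording each side separately. If intensity remains erratic, measure growth between calcein and alizarin red labels instead.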